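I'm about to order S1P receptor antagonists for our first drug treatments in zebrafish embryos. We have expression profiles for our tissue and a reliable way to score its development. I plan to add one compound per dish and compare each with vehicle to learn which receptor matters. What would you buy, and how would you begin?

Buy TY52156 for S1pr1 and VPC23019 for broad blockade, because mammalian labels can mislead in these embryos. Although sold against S1PR3, TY52156 behaves as a selective S1pr1 blocker at 100 µM. VPC23019 at 50 µM seems to inhibit S1pr1, S1pr2, S1pr3a and S1pr5a. Don't count on JTE013, which leaves S1pr2 overexpression defects uncorrected at 50 µM.

Support for these assignments is limited, so begin by injecting each zebrafish receptor's mRNA into separate one-cell embryos. Apply drug or vehicle from 5.5 to 24 hours after fertilization. For subtype claims, use a treatment that reduces only your intended receptor's defects.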